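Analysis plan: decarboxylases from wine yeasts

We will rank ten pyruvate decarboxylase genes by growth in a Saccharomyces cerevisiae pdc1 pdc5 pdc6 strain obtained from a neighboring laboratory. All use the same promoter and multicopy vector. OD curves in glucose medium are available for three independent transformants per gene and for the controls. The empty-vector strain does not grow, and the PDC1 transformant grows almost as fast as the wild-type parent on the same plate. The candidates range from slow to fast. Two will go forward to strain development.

Rankings of this kind mislead when a deletion host has a separate defect that restricts growth. The native gene then leaves the host far slower than wild type, and unlike enzymes pile up at that low rate. Here PDC1 restores nearly the parental rate under assay conditions, and the candidates spread out. We will therefore use the existing host and rank by growth as usual.

1. We will subtract the medium blank from each reading and plot ln(OD) against time.

2. For each culture, we will fit a line through the exponential phase, within the reader's linear range, and take its slope as µ. The same rule for choosing the interval will apply throughout. Cultures that never grow will be recorded as not complementing.

3. We will report µ(PDC1 rescue)/µ(wild type) from the existing controls, together with the empty-vector result, to document the host's performance.

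4. We will average the transformants for each gene, divide by the mean rate of the PDC1 rescue, and order the genes by that value. Individual rates will appear beside each mean.

5. Genes whose differences are no larger than the variation among transformants will be treated as tied. If the leaders tie, we will assay decarboxylase activity in extracts to learn whether the enzymes are alike or growth has stopped responding to extra activity.

6. We will measure ethanol yield and by-products, including aromatic fusel alcohols, for the genes that support useful growth. The final two will be chosen on these measurements together with µ, since a somewhat slower strain may make a better product.

The ranking will apply to multicopy expression in this medium. If development calls for single-copy integration, we will measure the leading genes again in that form, because their order may change.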